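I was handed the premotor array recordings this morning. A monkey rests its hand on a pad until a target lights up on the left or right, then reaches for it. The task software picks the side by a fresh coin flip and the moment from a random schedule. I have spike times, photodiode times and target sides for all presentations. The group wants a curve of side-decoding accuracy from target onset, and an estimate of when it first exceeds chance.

Left versus right, a motor area and an onset time make me pause, because that combination can go wrong. If the monkey were reaching whenever it pleased and I looked backward from each reach, I would be selecting moments by their outcome. Similar activity that led nowhere would vanish from my sample, and a slowly drifting signal could yield a long rise whose length reflected only its memory. I would then need regularly sampled windows across the waits and a simulation with the same dynamics.

But the software sets both the moment and the side, and I am counting forward from the light. Whatever the cortex happens to be doing beforehand is independent of the coin flip. Slow drift can add noise, but it cannot systematically sort itself into left and right targets. A reliable difference afterward has to follow from the target, so ordinary aligned decoding answers the question.

I will take zero from the photodiode and extract 200 milliseconds before it through 500 after, keeping every presentation and labeling it by target side. I will count spikes in trailing 20-millisecond bins so that no estimate borrows from the future.

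For each bin I will fit a regularized logistic classifier, tune it within the training data, and score it on held-out blocks. Shuffling target labels is a suitable null because those labels were assigned at random. I will rerun the pipeline on 1,000 shuffles, collect each run's peak accuracy, and use the 95th percentile to allow for testing many bins.

The onset will be the first crossing after the light, with an interval from resampling sessions. The baseline should sit at chance, and if it does not, I will look for a clock error or data leakage.

In the write-up I will call this the latency of detectable target-side information, noting that later bins also include the reach itself.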